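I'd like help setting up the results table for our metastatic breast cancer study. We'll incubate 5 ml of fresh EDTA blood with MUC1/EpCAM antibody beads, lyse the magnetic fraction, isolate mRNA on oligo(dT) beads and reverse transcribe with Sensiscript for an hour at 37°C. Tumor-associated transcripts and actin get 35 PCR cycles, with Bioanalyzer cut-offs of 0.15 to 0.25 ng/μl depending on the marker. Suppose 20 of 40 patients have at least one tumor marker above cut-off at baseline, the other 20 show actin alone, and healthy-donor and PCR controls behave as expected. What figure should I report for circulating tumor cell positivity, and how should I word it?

Let's follow a tumor cell from the draw. It first waits in EDTA, where a long delay could erode its RNA, but in fresh blood it should remain intact with its surface antigens. It then meets the beads, is pulled to the magnet and is lysed, which halts RNases and releases its mRNA for capture. Nothing here should erase its epithelial transcripts.

Could we lose it in a wash, or recover too little RNA? With only one or two cells, sometimes, and a cell low in both MUC1 and EpCAM may escape. But we have two capture antigens, and 35 cycles can detect abundant transcripts from a few cells. Each missed patient would shift the figure by 2.5 percentage points, an ordinary detection limit that leaves an assay-defined rate valid. Actin can come from residual leukocytes, so it confirms usable cDNA without proving tumor cell capture.

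We report 50% (20/40; 95% confidence interval about 35–65%), worded as: "Circulating tumor cells were detected at baseline in 20 of 40 patients (50%), defined as at least one tumor-associated transcript above cut-off after MUC1/EpCAM enrichment of 5 ml blood." We label the other 20 "not detected" and footnote each marker's cut-off.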